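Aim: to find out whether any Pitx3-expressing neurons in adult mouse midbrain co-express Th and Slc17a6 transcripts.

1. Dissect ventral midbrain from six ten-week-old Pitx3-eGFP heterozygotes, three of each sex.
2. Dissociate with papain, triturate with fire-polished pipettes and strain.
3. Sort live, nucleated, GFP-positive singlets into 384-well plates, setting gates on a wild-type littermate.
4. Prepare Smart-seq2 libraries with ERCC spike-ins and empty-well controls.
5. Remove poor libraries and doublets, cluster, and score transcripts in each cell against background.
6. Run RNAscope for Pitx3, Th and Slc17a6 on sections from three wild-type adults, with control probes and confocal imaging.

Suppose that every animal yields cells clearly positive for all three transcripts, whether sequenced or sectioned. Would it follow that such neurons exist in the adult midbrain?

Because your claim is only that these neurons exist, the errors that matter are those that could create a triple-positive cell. Could isolation do that? Pitx3-eGFP labels a mixed population, and its members need not survive papain and sorting equally, so co-expressing cells could be much commoner or rarer on your plates than in the brain. That would matter if you were estimating their abundance or pooling the sorted cells as a dopamine reference. Here you score each cell separately, and selective survival can only enrich a cell type that was already there.

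A false positive in the sequencing would need something else, such as an attached fragment of a glutamatergic neighbour, transcription induced by dissociation, or an effect of the reporter allele. What settles these worries is that you also see clearly triple-positive cells in sections from wild-type adults. That tissue was never dissociated or sorted and carries no reporter. Sections can mislead through overlapping cells or nonspecific signal, but confocal imaging resolves individual cell bodies, your control probes reveal background, and neither artefact could produce the matching sequencing reads.

So yes, it would follow that some Pitx3-expressing neurons in the adult midbrain contain both Th and Slc17a6 transcripts. Go ahead as planned, without treating their share of the sorted cells as their frequency in tissue.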